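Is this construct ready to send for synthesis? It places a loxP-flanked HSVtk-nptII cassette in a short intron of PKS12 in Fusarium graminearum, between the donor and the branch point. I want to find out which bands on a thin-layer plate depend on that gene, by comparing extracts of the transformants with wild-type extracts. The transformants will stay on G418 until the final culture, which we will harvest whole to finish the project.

Most people would simply insert the cassette in the intron and compare extracts, and that is right here. Trouble arises when Cre is used to restore a Fusarium gene: the loxP scar in a short intron can substantially impair function despite intact splice signals. Such projects default to insertion just upstream of the start codon and check recovery beside the wild type, since results differ between labs. Your transformants keep the full cassette, which switches the gene off from either position, and nothing needs to recover. Order the construct as designed.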